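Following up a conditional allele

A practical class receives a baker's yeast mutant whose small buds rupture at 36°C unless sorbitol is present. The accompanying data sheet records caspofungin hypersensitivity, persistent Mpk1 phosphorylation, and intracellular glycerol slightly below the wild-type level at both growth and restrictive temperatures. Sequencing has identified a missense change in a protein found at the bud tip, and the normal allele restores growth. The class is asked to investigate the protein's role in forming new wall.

Measure the wall's composition first, since a fault in construction is the natural reading of these data. The same symptoms would need another interpretation if glycerol had built up and raised turgor against a strengthened wall. Here the data sheet shows no surplus at either temperature, so ordinary wall analysis can proceed.

Grow mutant, wild-type and complemented cells at the permissive temperature. Shift half of each culture to 36°C and harvest before rupture becomes widespread, because late samples overrepresent survivors. Prepare washed walls and determine their glucan, mannan and chitin contents, expressing each against the dry mass of cells used. Repeat with independent cultures.

Bulk measurements can miss a lesion confined to growing tips. Therefore, also stain cells with aniline blue for beta-1,3-glucan and calcofluor white for chitin, comparing buds of similar size at identical exposures.

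A deficit that worsens on warming and disappears with complementation supports a role in depositing new wall. An increase in chitin commonly reflects repair and should not by itself be taken as the primary lesion.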